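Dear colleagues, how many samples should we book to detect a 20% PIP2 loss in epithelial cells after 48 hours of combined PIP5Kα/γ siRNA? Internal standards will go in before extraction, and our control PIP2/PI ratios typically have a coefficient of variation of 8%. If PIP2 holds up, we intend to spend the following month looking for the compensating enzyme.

Most people worry first about uneven recovery of these lipids, but adding standards before extraction takes care of that.

The booking really depends on whether your denominator withstands the treatment. When signal and reference decline together, extra replicates only make a misleading ratio more precise. Immunologists face a shifting reference when mutant B cells suppress the normal cells against which they are scored, and must examine each population separately.

For you that means examining PI, which this knockdown can lower without evident loss of viability. The evidence is limited to one line, but a 20% fall would erase the whole effect you seek and raise PIP/PI by a quarter. You could spend that month chasing compensation that never happened.

Please book a pilot first, with identically seeded, counted cultures, comparing PI against its internal standard alone. Then allow roughly 16 × (CV/d)² replicates per group, where CV is the coefficient of variation and d is 0.20. If PI is demonstrably stable, your ratio needs about three or four. If it shifts, use the CV obtained with an independent input measure. Should protein give 25%, for example, you would need 25 per group. If that is impractical, report the knockdown result as undetermined and book a 30-minute pan-PIP5K inhibitor dose series, in which we will recheck PI.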